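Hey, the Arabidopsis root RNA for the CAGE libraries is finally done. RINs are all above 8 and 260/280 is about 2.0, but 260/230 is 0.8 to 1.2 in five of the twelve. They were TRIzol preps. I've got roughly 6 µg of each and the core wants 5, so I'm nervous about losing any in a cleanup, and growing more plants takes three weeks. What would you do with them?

I'd leave them alone and send the core the numbers today, asking whether they'll take them as they are. With good RINs and 260/280 values, the likeliest explanation is a little guanidinium thiocyanate from the TRIzol. It absorbs strongly at 230 nm at concentrations well below those that inhibit reverse transcription, so these will probably make good libraries.

Before submitting, I'd check three things:

- Measure them by Qubit or RiboGreen if your 6 µg came from the NanoDrop, since your margin may be smaller than it looks.
- Look at the spectra. A peak shifted towards 270 nm suggests phenol, which inflates the apparent yield and is worth removing.
- See whether the five are simply your most dilute samples, since the same carryover gives a worse ratio with less RNA.

If the core insists on a cleanup, reprecipitate. Add 0.1 volume of 3 M sodium acetate at pH 5.2, 2.5 to 3 volumes of ethanol and about 10 µg of linear acrylamide. Avoid glycogen for cap-trapper CAGE, because its diols can also be oxidised and biotinylated. Leave overnight at −20 °C, spin at full speed for 30 minutes at 4 °C, and wash twice with 75% ethanol. Respin, remove the last droplets, dry briefly and dissolve in the core's preferred volume.

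Recovery is usually around 80 to 90%, which puts you right at their limit, so try it on spare RNA first and ask what their true minimum is. A low-elution-volume column is a quicker alternative with broadly similar losses. If any sample is viscous or gave a gelatinous pellet, suspect root polysaccharides and use 2.5 M LiCl precipitation instead, provided the RNA is reasonably concentrated.

If the five all belong to one condition and need cleaning, treat all twelve alike so handling isn't confounded with biology. I'd also sow backup plates today, which costs little and starts the three weeks running.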